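Sort brain cells by the surface marker CD11b, from a mouse whose microglia developed without the actin regulator Arp2/3, and you might say that some of these immune cells had vanished. Another marker shows that they're there. A subset has simply lost much of its CD11b, and nobody knows why. So altering a cell can remove the very badge by which we select it.

Now let's turn to flies.

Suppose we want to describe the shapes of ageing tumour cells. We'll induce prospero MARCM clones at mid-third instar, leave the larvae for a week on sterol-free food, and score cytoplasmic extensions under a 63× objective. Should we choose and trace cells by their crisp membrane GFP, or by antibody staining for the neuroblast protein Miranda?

Again, a badge decides who gets into the sample. Put GFP where CD11b was, and long-arrested neuroblasts where the altered microglia were. The mechanisms may differ, but we risk excluding just the cells we came to describe, and reporting a small remnant where a larger tumour sits quietly.

Which marker lasts? You can't deduce that, so I'll tell you. When larvae are kept from pupariating, late-induced prospero neuroblasts look quiescent within about a week. They seldom divide, they bear extensions, and many lose GFP while keeping Miranda.

Choose Miranda. Take every member of each contiguous cluster of surplus neuroblasts, and note GFP last. Exclude normal neuroblasts by their solitary, predictable positions in age- and diet-matched controls, because they too shrink and sprout extensions.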